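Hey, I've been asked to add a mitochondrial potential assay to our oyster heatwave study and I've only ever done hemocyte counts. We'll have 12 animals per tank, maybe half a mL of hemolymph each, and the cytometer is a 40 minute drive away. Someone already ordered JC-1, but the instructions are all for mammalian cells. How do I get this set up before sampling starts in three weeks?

JC-1 works on oyster hemocytes, and half a mL is usually enough. The main changes are seawater-strength saline and a lower staining temperature. I'd transport the hemolymph and stain at the cytometer, since stained cells can't be fixed.

Bleed from the adductor muscle with a 23G needle, check a drop for gametes and debris, and keep each animal's sample on ice to limit clumping. On arrival, pass it through 50 to 80 µm mesh and dilute in filtered seawater at tank salinity, aiming for a few hundred thousand cells per mL. Skip PBS and the kit buffer, which are too dilute.

Make three 200 µL tubes per animal: JC-1, JC-1 plus CCCP as your depolarized control, and a viability tube with propidium iodide. Start with 2 to 5 µM JC-1 for 30 minutes in the dark at about 18 to 20 °C for every group, adding 50 µM CCCP ten minutes before the dye. JC-1 precipitates readily in seawater, so dilute it fresh and mix quickly.

Use the 488 nm laser with the FITC and PE channels, gate hemocytes by scatter, and collect 10,000 events. Ask the operator to help with compensation, and bring unstained cells. Report red/green ratios separately for granulocytes and hyalinocytes if you can, since heat may shift their proportions.

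In week one, use spare oysters to compare 1, 2, 5 and 10 µM JC-1, choosing the lowest with a clear CCCP response. In week two, compare samples held for one, two and four hours, including some from heated animals, because chilling and delay could mask your effect. In week three, rehearse a full day, staggering staining in batches of six with treatments mixed.

If holding changes the signal, transport live oysters at their tank temperatures and bleed there. If precipitation persists, try TMRM at 50 to 100 nM. Finally, check that you have several tanks per treatment, because the tank is your true replicate.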